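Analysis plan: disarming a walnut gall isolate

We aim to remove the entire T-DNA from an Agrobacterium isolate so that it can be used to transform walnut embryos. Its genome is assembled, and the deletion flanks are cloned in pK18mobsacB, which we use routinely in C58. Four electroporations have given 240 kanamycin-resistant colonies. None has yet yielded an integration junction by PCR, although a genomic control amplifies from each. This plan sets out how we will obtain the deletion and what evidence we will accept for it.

We will stop screening these colonies and move to a replicating donor. A suicide vector must integrate before it is lost, and success in C58 does not ensure any crossovers in another strain. Sucrose cannot resolve an integration that never happened. Replication should give recombination many more cells and generations, but resistance will then no longer demonstrate integration.

**Markers.** We will first plate untransformed cells on each candidate antibiotic, since native kanamycin resistance could explain our colonies.

**Construct.** Arms of about 1 kb, lying beyond the outermost T-DNA borders, will surround spectinomycin resistance and sfGFP, together flanked by directly repeated FRT sites. The pVS1 backbone will lack T-DNA borders and carry sacB, eforRed and a second resistance gene.

**Selection.** After electroporation, we will select for three days at 28°C, starting at 100 µg/mL spectinomycin. Eight colonies will be grown separately overnight in antibiotic-free broth, because direct streaking onto sucrose can give poor plasmid loss. Each culture will then be plated on M9 with spectinomycin and 10% sucrose.

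**Scoring.** Red colonies retain the backbone and will be rejected. Green colonies without red will be restreaked on the same medium and scored again once color has developed. Only those confirmed by PCR with primers outside both arms will count as replacements.

**Marker removal.** We will introduce an unstable Flp plasmid and require both loss of green and a shorter amplicon. Growth without antibiotics, followed by replica plating, will identify clones that have lost this plasmid.

**Acceptance.** Genome sequencing must show the deletion, one FRT scar and an otherwise intact Ti plasmid. The strain must form no galls where the parent does, and must deliver a reporter in a separate assay.

**Uncertainty.** Evidence for this design is limited, and no screening budget is established. We will record confirmed replacements per culture before scaling up.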